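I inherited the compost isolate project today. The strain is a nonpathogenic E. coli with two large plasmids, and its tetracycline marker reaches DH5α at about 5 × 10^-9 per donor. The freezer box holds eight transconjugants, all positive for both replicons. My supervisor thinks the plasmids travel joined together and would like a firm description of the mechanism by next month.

I could pick eighty more, but they would all have passed through DH5α. At this frequency I may be selecting rearrangements, and the recipient can decide which ones I see. Even HB101, though also recA⁻, might give something else.

So my effort goes into breadth. I'll split each of four donor cultures among counterselectable DH5α, HB101 and an E. coli B strain. About 28 colonies per recipient, spread across matings, will get PCR for the marker and both replicons. Long reads of representatives will show whether the replicons really share a molecule.

The evidence for recipient effects is narrow, and labs disagree, so I need to check it with this donor. I'll keep three separate tallies and bring in another strain if they differ.

Then I need to separate making a product from moving it. I'll transform each type into one plasmid-free host and cross it with a common recipient and the one it came from. If transfer soars, the rearrangement was probably the slow step. If nothing transfers, I'll suspect a missing helper.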